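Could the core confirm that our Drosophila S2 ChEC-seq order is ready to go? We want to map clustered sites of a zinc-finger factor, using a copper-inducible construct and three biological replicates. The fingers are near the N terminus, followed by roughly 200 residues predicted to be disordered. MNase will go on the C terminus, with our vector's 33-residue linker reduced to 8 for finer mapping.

Thanks for including the domain layout. Your design shortens one segment of a much longer flexible connection. Whenever a probe dangles from a floppy chain, the whole chain determines how far it wanders, so removing a small piece does little.

Counting the tail, you would go from about 233 flexible residues to 208. We suspect the cuts would spread just as widely, and if you assumed otherwise, you could read one site's scattered cuts as several sites. We can't be certain, as the evidence comes from a few yeast proteins.

Please restore the 33-residue linker, with its triple FLAG, before we start. In yeast, reducing it to 8 does not sharpen Abf1 or Reb1 and leaves C-terminally tagged Rap1 without detectable cleavage. The position and flexibility of the tagged end appear to count for more. For a different pattern, order an N-terminal fusion with the long linker too, since that end is close to your fingers. We'll check both for calcium-dependent cutting and compare their profiles around isolated, aligned motifs, which should show which suits your clusters. We would include the short version only beside its long counterpart.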